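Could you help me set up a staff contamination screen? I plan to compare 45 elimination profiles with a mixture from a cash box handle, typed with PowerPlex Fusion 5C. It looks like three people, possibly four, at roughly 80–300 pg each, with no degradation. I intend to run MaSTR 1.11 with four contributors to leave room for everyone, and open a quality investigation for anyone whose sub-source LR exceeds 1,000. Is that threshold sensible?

Apply your threshold to the Overall LR, labelled "sub-sub-source", and screen at both three and four contributors. The column matters far more than the cutoff. If the handle carries three people, a four-person model gives uninvolved staff Simple ("sub-source") LRs of about ten thousand to tens of billions, all over your limit. Their Overall LRs remain around 1 or lower, because Overall requires a person to fit one contributor position throughout the profile.

Running only three has its own danger. If four are present, Overall will wrongly exclude most minor or equal donors, possibly including the colleague you are looking for.

Before screening, analyse a known mixture at its real count and one higher, with plenty of simulated non-contributors. At most about one in a thousand should reach your threshold. If Overall also lifts them well above 1, stop and examine the model.

Otherwise, list each employee's Overall LR under both counts. Paired runs have no demonstrated benefit for unknown mixtures yet, but cost only 3–30 extra minutes. Follow up anyone above 1,000 in either run, stating whether the other run disagrees.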